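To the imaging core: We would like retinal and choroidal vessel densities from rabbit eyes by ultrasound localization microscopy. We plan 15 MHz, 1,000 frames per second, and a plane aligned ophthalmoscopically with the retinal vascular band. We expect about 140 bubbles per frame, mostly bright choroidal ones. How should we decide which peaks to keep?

Missing the rabbit's narrow vascular band is the usual fear, but your alignment covers that.

We would think harder about using that expected count to decide what is real. Any cutoff tailored to typical signals makes its mistakes among the atypical ones. Antibiotic screeners who measure only the clear gap beside a producer microbe can discard isolates that, for unknown reasons, inhibit bacteria farther away.

Your atypical signals are the dim retinal bubbles. If you keep only the brightest peaks, choroid, clutter and noise will probably displace them, and retinal density will read low.

Even a cap above 140 can erase the retina, so set none that frames routinely reach. Should a capped map lack the layer, reprocess it uncapped before questioning perfusion, and look for coherent vessels above the vitreous background. That map will hold too many false localizations to measure. For densities, clean the data before localizing: register frames, apply singular value decomposition filtering over about 800 frames, subtract the standard deviation of vitreous intensity throughout, and process the two flow directions separately. Then confirm that the vitreous is nearly empty.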